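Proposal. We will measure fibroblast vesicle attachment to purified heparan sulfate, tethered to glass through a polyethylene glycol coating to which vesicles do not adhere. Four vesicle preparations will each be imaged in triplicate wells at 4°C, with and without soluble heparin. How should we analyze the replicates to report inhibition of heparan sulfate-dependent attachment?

Review. Before choosing statistics, I considered whether one broadly acting competitor could be pooling several routes under one name. On fibroblasts, heparin may interfere with other partners: it can cut attachment although digesting heparan sulfate raises it twofold or more. That barrier effect varies among labs, so work on cells needs a digestion check able to register several-fold gains.

For this confusion to arise, however, vesicles need something else to attach to. Your coating offers nothing, so there is neither a second route nor a better site hidden beneath the sugar. Whatever attachment heparin prevents here depended on heparan sulfate.

Proceed as planned. Average the triplicates, take the log of the heparin-to-control ratio for each preparation, and t-test those four values against zero. Report the geometric mean ratio with its confidence interval.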